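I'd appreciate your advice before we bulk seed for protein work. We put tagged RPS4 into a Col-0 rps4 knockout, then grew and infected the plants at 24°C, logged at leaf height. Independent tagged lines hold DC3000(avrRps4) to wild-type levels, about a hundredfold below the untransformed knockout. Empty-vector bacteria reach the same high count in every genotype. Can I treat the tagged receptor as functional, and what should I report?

Yes, you can. Apparent rescue is misleading when the knockout resists without any transgene. That can happen in Col-0 at 22°C, where SNC1 and other defenses stand in for RPS4, and the remedy is to retest two degrees warmer. The effect differs among labs and needs a local check, but your data already provide one. Your plants were at 24°C and the untransformed parent was susceptible, so that compensation cannot explain the rescue.

Proceed with an ordinary complementation analysis:

1. For each genotype, express protection as the mean log10 count with empty vector less the mean log10 count with avrRps4.

2. Report each tagged line's gain over the knockout and its difference from wild type, with confidence intervals.

3. Show the matching empty-vector counts, which argue against the transgene simply raising basal defense.

4. State Col-0 and 24°C in the legend, and keep those conditions for later infections.

Then bulk seed from a line with readily detectable tagged protein. You do not need an additional temperature series.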